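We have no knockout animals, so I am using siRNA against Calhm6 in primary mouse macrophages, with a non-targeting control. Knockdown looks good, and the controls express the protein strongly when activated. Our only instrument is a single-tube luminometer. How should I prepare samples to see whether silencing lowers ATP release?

Let ATP build up for three hours at 37°C in ordinary calcium-containing medium with 100 ng/ml LPS and 50 µg/ml poly(I:C). Include 1 mM ARL 67156 from start to finish to slow its breakdown, then transfer supernatants to your tubes. Subtract inhibitor-only baselines and compare the two siRNAs.

Avoid the short calcium-free incubation used for CALHM1. Even your strongly expressing controls should show no CALHM6-dependent release, probably because the channel remains internal until recruited. Evidence is sparse and transfection may preactivate cells, so try a time course first.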